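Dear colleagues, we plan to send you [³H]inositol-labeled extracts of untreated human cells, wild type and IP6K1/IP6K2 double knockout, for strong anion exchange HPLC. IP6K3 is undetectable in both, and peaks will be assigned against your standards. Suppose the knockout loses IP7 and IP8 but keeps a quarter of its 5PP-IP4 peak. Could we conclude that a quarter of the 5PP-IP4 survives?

Thank you for asking ahead. That conclusion would rest on a match in retention time, within an extract full of related molecules. A standard shows where a compound runs, but cannot show that it runs alone, and any companion adds to its apparent amount. Small-RNA sequencers face this when viral fragments happen to be as long as silencing RNAs and get tallied with them.

Here the companion would be another labeled inositol compound, so you could be reporting 5PP-IP4 in cells that have none. A strong but incomplete fall is the pattern known for total IP6K loss, albeit from one line. The remnant may be an IP5 isomer, but remains unidentified, and doesn't by itself imply residual kinase activity.

What you could say is that about three quarters of the resting peak is IP6K-dependent, assuming that the other material is equal in both genotypes. If it rises in the knockout, the true share is larger. For that estimate to hold, we must separately integrate the earlier peak of I(2,3,4,5,6)P5 or its enantiomer, which we expect to increase. Please request fine fractions and both standards, send at least three paired experiments with their lipid counts for normalization, and describe the remaining quarter as unidentified co-eluting material.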